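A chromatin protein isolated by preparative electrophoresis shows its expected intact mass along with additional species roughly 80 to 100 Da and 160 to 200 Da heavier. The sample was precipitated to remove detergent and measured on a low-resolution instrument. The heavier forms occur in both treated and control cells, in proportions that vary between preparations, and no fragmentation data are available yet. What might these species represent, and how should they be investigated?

My best bet is one and two adducts of 98 Da each, picked up during preparation. Noncovalent sulfate or phosphate adducts cling to basic proteins, survive precipitation and would explain the variation between preparations, especially if sulfuric acid or phosphate buffer was used. If this is a histone precipitated with acetone from a basic eluate, suspect the acetone first. It can give the same spacing, probably because base condenses it into products that react with protein.

The main alternative is mono- and diphosphorylation, at 80 Da each, which could vary with phosphatase activity during isolation. Gel-derived modifications come next, namely acrylamide (71 Da) or mercaptoethanol (76 Da) on cysteine, perhaps with oxidation (16 Da). SDS itself adds 266 Da and doesn't fit.

I would work in this order:

1. Raise the in-source activation in 10 to 20 V steps on the existing sample. Acid adducts should collapse into the main peak, while covalent forms persist under moderate conditions. Acid adducts also tend to favor lower charge states.
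2. Recalibrate and measure the spacing from the unmodified peak across several charge states. At 10+, shifts of 80 and 98 Da differ by 1.8 m/z, which even a low-resolution instrument can often distinguish.
3. Desalt on C4, washing thoroughly with 0.1% TFA and then 0.1% formic acid before eluting in 60% acetonitrile with formic acid. If the peaks shrink, adopt this cleanup and replace any sulfuric acid extraction with 0.2 M HCl.
4. If you used acetone, split fresh eluate and precipitate half as before and half with 25% trichloroacetic acid (TCA), using cold acetone only to wash the acidic pellet. If only the TCA half lacks the peaks, switch to it, since chilling or shortening acetone precipitation won't reliably prevent them.
5. Treat persistent species with lambda phosphatase and 1 mM manganese chloride for 30 to 60 minutes at 30 °C. Include a no-enzyme control and a known phosphoprotein, and desalt all alike. Enzyme-dependent loss demonstrates phosphorylation, in which case add phosphatase inhibitors to future isolations.
6. Compare with material that bypassed the gel. DTT reverses mercaptoethanol adducts, while overnight gel polymerization and thioglycolate in the cathode buffer reduce acrylamide addition.

If the result is still ambiguous, send a digest for high-resolution LC-MS/MS, using Arg-C or propionylation before trypsin if the protein is lysine-rich. Hold off comparing treated and control proportions until replicate preparations agree, since adducts and real phosphorylation can coexist.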